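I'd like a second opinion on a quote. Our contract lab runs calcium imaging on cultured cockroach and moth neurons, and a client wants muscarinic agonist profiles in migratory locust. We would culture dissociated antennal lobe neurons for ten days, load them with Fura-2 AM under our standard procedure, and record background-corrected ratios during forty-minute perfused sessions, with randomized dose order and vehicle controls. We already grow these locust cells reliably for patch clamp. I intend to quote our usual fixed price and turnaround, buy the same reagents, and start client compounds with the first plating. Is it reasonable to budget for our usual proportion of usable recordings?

Reliable patch clamp cultures make survival and basic excitability small concerns. Locust neurons have muscarinic receptors, so calcium responses are plausible, and randomized doses with vehicle controls help separate drug effects from desensitization and perfusion artefacts. What patching has not tested is how these cells handle the indicator.

Fura-2 AM must reach the cells intact, cross the membrane, be cleaved by esterases and remain in the cytosol. Living cultures can interfere at each step. Esterases outside the cells can cleave it prematurely, multidrug transporters can expel the ester, and organic anion transporters can export or sequester the free dye. Insect tissues, including those of locusts, have active systems for clearing foreign compounds. Their effect can vary with species, cell type and time in culture, so success in cockroach and moth does not establish retention in locust cells at ten days.

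Taking a ratio compensates for moderate differences in dye concentration, but only while both signals remain well above background. Over forty minutes, perfusion would carry away exported dye, and cells that initially looked acceptable could become too dim to measure. Background correction cannot restore that signal, and randomization would spread the damage across doses without rescuing the recordings. Because the problem would affect whole platings, the usual allowance for occasional bad cells would not cover it.

Poor loading or retention is a credible risk rather than a certainty, but it is enough to make the usual yield an unsafe basis for a fixed quote. Use the first plating as a pilot at day ten, following raw fluorescence near the calcium-insensitive 360 nm excitation wavelength for the full session, with a reference agonist at the beginning and end. Make the price and turnaround conditional on that result, allowing for a transport inhibitor or different indicator if needed, before committing client compounds.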